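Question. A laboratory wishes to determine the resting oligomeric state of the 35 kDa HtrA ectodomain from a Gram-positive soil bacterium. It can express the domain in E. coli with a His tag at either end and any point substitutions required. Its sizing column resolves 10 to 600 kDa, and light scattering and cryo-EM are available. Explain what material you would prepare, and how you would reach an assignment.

Model answer. Large assemblies might be feared lost in the void volume, but this column would accommodate even twelve subunits. The more consequential choice is whether to silence the enzyme in order to study it. Doing so assumes that activity can be removed independently of the property under investigation. Since distant parts of a protein influence one another, that assumption can fail even when the sample looks excellent.

The customary silencing mutation in HtrA is catalytic Ser→Ala. General reasoning cannot say which way it would push assembly, but in the one enzyme where an effect is documented, the mutant is mostly hexameric and the wild type monomeric. Relying on the mutant therefore risks an overestimate. The mechanism is undetermined, and removal of bound peptides would leave any direct effect of the substitution in place.

The resting state must accordingly be assigned from wild type. I would prepare it alongside a mutant with identical boundaries and tag, using nickel affinity and size exclusion under native conditions. Related ectodomains withstand this without inactivation, although I would verify full length by SDS-PAGE and cleavage of β-casein (10 µM each, 37°C). I would then run both without substrate at 10, 50 and 200 µM, divide apparent mass by sequence mass, and resolve doubtful ratios by light scattering. A ratio of about 1 to 1.2 would support a monomer, as in the few Gram-positive relatives examined, and there is no reason to insist on a trimer. Any assembly absent from the wild type would be reported as mutant-associated.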